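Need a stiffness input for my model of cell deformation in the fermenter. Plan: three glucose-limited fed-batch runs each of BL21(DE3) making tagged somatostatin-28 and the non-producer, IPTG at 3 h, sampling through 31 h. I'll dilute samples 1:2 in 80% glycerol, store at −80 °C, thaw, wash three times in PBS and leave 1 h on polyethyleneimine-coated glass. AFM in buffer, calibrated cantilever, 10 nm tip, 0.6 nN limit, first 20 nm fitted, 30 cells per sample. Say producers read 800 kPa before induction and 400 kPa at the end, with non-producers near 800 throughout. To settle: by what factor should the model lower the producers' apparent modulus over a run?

The cells are frozen and thawed before indentation, and bacterial stiffness depends partly on turgor, so membrane damage could make them read softer than fresh cells. However, the dilution gives about 40% glycerol, which protects E. coli well through a single freeze. Glycerol crosses the membrane readily and washes out, and intact cells then have an hour to equilibrate in the same buffer.

Any proportional shift shared by the samples cancels in the ratio. To create a false twofold drop, storage would have to soften the late producers selectively. Producers before induction match the controls, and non-producers stay near 800 kPa throughout, so neither the strain nor culture age makes cells read softer after this handling. Induced cells could be somewhat more sensitive to freezing, but an artefact this large would need widespread damage despite cryoprotection, in cells whose mechanics were otherwise unchanged. Softening caused by production is much the likelier reading, and I would keep the protocol.

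Lower the producers' apparent modulus by a factor of about 2, from 800 kPa before induction at 3 h to 400 kPa at 31 h, and hold the non-producers constant. In the model, multiply the starting modulus by a term falling from 1 to 0.5, with its shape taken from the intermediate samples. Calculate the ratio separately for each run, and use the spread across the three runs as its uncertainty.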